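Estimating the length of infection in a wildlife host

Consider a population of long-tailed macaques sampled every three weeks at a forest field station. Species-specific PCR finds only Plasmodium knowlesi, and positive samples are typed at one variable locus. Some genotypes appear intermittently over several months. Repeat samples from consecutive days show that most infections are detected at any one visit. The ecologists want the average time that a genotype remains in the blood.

Single-locus duration estimates tend to run short when a model can divide one infection into episodes linked by relapses, as with vivax. Plasmodium knowlesi forms no hypnozoites, so that concern does not apply. Fit the usual hidden infection histories, with genotype acquisition rates, Weibull durations and a detection probability informed by the repeat samples. Omit relapse terms, since gaps reflect missed detection or reinfection. After ordinary convergence and simulation checks, report the posterior mean duration and its credible interval, with uncertainty in both directions.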